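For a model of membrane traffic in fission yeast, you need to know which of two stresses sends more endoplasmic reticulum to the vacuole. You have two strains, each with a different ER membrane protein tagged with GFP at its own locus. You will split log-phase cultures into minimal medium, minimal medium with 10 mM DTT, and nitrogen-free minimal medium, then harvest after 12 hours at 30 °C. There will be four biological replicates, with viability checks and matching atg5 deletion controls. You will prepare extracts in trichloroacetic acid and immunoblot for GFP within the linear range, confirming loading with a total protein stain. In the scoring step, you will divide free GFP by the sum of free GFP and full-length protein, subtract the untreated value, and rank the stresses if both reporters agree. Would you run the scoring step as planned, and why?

Free GFP appears because vacuolar proteases destroy the ER protein faster than they destroy its tightly folded tag. The band at 12 hours therefore reflects how much reporter arrived, how much was cleaved, and how much released GFP survived. I want to rank only the first of these.

I have little worry about the blot itself. Trichloroacetic acid stops proteolysis during extraction, detection is linear, and a ratio within one lane cancels loading errors. The viability checks address cleavage in dying cells, while the atg5 deletions will show whether the free GFP depends on autophagy.

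But will a vacuole treat GFP the same way under both stresses? Nitrogen starvation increases vacuolar proteolytic capacity, and GFP is only relatively resistant to digestion. DTT disrupts disulfide formation in the ER, through which newly made vacuolar proteases must pass, so over 12 hours it could weaken that capacity. Delivered reporter might then remain intact and be counted as undelivered, or released GFP might last longer. I cannot tell which effect would dominate.

Suppose starvation delivers 40 of every 100 reporter molecules, but only 10 of the released tags survive. Its score is 10 divided by 70, or 14%. If DTT delivers 25 and 20 tags survive, its score is 20 divided by 95, or 21%, and the ranking is reversed. Subtracting the untreated value cannot correct a change caused by the stress, and the atg5 mutants deliver essentially nothing on which to test digestion. Both reporters release the same GFP into the same compartment, so they could agree and both be wrong.

I am unsure whether the bias is that large, but nothing in this design would reveal it, so I would not rank from this score alone. I would keep the blots and add one check that needs no cleavage, imaging the vacuolar fraction of the reporters retagged with acid-tolerant mCherry in protease-deficient cells. Because removing proteases can itself alter the starvation response, I would give the model a ranking only if both methods agree.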